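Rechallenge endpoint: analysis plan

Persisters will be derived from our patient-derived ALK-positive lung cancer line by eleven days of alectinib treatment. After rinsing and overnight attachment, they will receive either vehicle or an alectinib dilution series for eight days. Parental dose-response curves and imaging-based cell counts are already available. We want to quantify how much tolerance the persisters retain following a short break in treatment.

Vehicle wells will be considered a drug holiday only after ALK activity is confirmed. Suppression can persist in alectinib-free medium, lowering the control counts and making persisters look more tolerant. Its duration is uncertain, so matched vehicle wells will be blotted at dosing and readout.

With r denoting phospho-ALK divided by total ALK, we will report (r_vehicle − r_on-drug)/(r_parental − r_on-drug), using continuously treated persisters and untreated parental cells as references. Unless both values approach one, the curve will carry a warning that its control may be inhibited and tolerance overstated.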